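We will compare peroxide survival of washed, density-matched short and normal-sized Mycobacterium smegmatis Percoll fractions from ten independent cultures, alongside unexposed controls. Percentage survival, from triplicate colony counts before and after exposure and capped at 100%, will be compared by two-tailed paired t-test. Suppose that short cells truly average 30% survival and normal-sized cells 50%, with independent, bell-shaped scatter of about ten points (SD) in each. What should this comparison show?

The expected difference within a culture is 20 percentage points. With independent scatter of ten points in each fraction, the paired differences have a standard deviation of √(10² + 10²), or about 14 points. Ten cultures therefore give a standard error of about 4.5 points. The triplicate counts are averaged within each fraction, leaving ten pairs and nine degrees of freedom.

One possible concern is that percentages are bounded, and capping them at 100% could distort the distribution enough to make significance depend on the test chosen. That would require an appreciable share of values to pile up at a boundary. Here the higher mean lies five standard deviations below the cap, and the lower mean lies three above zero, so essentially nothing is clipped. The t-test also needs only the paired differences to be approximately normal, which follows from the stated independent, bell-shaped scatter. A signed-rank test would almost always agree.

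Another consideration is that pairing brings no gain in precision when the scatter is independent, and it halves the degrees of freedom. This raises the two-tailed 5% threshold from about 2.10 to 2.26, which would matter for a borderline effect. The expected statistic, however, is about 20/4.5, or 4.5, roughly twice the threshold.

The comparison should therefore show significantly lower peroxide survival in the short cells, about 30% against 50%. A typical result would be t(9) near 4.5 and p around 0.002, with a 95% confidence interval for the difference of roughly 10 to 30 points. The exact values will vary between experiments, but power is roughly 98%, and the planned paired t-test is appropriate.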